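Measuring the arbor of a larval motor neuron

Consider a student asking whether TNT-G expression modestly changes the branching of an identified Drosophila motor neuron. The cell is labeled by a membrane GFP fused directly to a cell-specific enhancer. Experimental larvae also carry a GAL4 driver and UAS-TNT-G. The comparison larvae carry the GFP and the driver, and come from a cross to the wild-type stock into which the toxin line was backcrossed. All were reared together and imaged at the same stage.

Compare the two groups directly, taking the comparison larvae as the baseline. Their genotype supplies the reference that this question requires.

More care is needed when the only control expresses IMPTNT-V, the inactivated light chain. Limited evidence indicates that it can itself shift branching, perhaps because some activity remains. Subtracting such a control can remove part of a subtle effect, and a reporter-only group must then be added. Here, the comparison larvae inherited no toxin construct of either kind. They already are that group, and the analysis proceeds in the ordinary way.

First, confirm that each traced arbor belongs to one cell and that fluorescence is comparable between genotypes. Overlapping neighbors add false branches, whereas faint labeling conceals real ones.

Second, count branch points in the dendrites and at the presynaptic terminal separately, without knowing the genotype. The two compartments can respond in opposite directions, so a combined count may stay level while both change.

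Third, calculate T − R for each compartment, where T is the mean for toxin-expressing larvae and R is the mean for comparison larvae. Attach a confidence interval, treating each animal as one observation. This difference estimates the total change associated with the transgene and needs no adjustment.

Fourth, judge the interval against the smallest change of biological interest. A narrow interval around zero argues against an important effect. A wide interval leaves the matter open and calls for more animals.

Finally, match the conclusion to the question. The student can state whether expressing TNT-G changes the arbor. Attributing a change to lost neural activity is a further claim, since protein expression or disturbed vesicle trafficking might influence growth directly. That claim would require repeating the experiment with an independent means of silencing, such as the potassium channel Kir2.1.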